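Seeing captured antibody around a cell in its nanovial, a miniature collection cup, I would have called that cell a secretor. But during loading the cups share liquid, and one cell's product can coat another's cup.

I might equally have taken a faint fluorescent border in a root for weak promoter activity, when reporter protein can wander in from brighter cells. Both mistakes confuse having a molecule with having made it.

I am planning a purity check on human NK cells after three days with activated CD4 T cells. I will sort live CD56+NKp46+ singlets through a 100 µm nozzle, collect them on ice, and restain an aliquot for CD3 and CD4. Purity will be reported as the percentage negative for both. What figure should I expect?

My definition equates possession with origin too, after ample time for exchange. The T cells are the producers, and the NK cells the bystanders. Even a perfect sort could score only about 60% on CD3 alone, and possibly less once dim CD4 counts against it, tempting me to discard it or tighten the gate.

NK cells acquire CD3 from T cells they touch, and probably get their dim CD4 that way. Removing them would likely remove helped cells. I will instead label NK cells with CFSE before culture and define purity by that label or NK markers, aiming for at least 95%. Only events as bright as the culture's T cells will count as T cells or conjugates, and those should stay below about 0.5%.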